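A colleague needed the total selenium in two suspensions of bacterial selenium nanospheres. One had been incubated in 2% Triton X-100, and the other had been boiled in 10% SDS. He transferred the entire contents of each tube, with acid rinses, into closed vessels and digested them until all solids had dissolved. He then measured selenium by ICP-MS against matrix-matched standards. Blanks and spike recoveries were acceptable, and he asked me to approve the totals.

The totals can be approved as calculated.

I did consider the detergents, because they matter when a conclusion depends on particles staying dispersed or keeping their natural lipid-rich coating. Triton strips less coating than boiling SDS but can produce more clumping. With SDS, the same strain can give either no clear size change or progressive growth as coating is lost, a conflict that remains unexplained. Experience differs between labs, so anyone who needs intact particles should test coating composition and clumping separately on their own material.

Here, however, everything in each tube was dissolved before measurement. He drew no subsample from a settling suspension and discarded no supernatant. A cluster and the same spheres dispersed singly deliver the same selenium to a complete digest, so aggregation has no way to affect the answer.

The routine calculation applies. Subtract the blank from the measured concentration, then multiply by the dilution factor and the final digest volume. He should report those masses with the spike recoveries, and he needs no sizing or coating assays.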